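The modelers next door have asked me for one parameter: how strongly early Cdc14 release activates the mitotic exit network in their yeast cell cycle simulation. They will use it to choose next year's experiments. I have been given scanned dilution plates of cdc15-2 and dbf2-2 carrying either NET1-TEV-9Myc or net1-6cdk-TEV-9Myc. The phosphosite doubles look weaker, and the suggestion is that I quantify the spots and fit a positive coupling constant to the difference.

I cannot fit a magnitude while the sign is in doubt. Every phosphosite strain in these scans is tagged, and untagged net1-6cdk suppresses these same two mutants. Normalizing to tagged NET1 does not cancel an effect that appears only when the tag sits on mutant Net1. I could be handing over a precise constant that sends a year's work in the wrong direction.

I will ask them to leave the parameter open while I obtain suitable input. That means transferring the substitutions alone to native NET1 by scarless cassette replacement, sequencing through the stop codon to verify the full gene, and redoing both crosses. I will quantify independent doubles against single-mutant siblings on plates cooler and warmer than each growth limit. Running the old strains alongside will test the tag effect directly, which is worthwhile because its support is partly unpublished.

Even rescue would not justify simply making the constant negative, since the substitutions may do more than block early release. Any rate in their model also needs timing from synchronized cells, which spot growth cannot supply.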